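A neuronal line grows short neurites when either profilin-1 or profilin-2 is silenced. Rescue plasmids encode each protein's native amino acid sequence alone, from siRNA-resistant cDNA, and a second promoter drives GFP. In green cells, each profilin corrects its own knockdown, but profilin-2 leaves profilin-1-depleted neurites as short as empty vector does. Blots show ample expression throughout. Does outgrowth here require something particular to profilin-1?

GFP comes from its own promoter, so the profilins are untagged. To see why that matters, approximate supplied function as dose × native activity × f, where f is the fraction left by tagging. Rescue occurs when this product reaches a job's threshold. With f below 1, a fusion can clear its own threshold yet miss its paralog's, and an untagged repeat is needed.

Here f = 1, and expression and both self-rescues are confirmed. The ordinary reading follows: at this dose, profilin-2 cannot replace profilin-1 for outgrowth in these cells.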